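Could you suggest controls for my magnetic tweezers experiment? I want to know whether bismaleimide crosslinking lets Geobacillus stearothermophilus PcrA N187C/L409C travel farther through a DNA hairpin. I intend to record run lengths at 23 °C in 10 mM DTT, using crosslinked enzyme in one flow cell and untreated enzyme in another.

Most people would simply compare those flow cells, but both may contain locked molecules. This mutant's cysteines spontaneously form an activating disulfide. It still drives amplification near 65 °C in 10 mM DTT, with inhibition above roughly 50 mM, though that threshold needs checking in your tweezers.

Assume the untreated enzyme is partly locked. Record both samples, from one preparation at matched limiting concentrations, in 0, 10, 50 and 100 mM fresh DTT. Keep both flow cells at the dose that most suppresses untreated enzyme while sparing crosslinked enzyme.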